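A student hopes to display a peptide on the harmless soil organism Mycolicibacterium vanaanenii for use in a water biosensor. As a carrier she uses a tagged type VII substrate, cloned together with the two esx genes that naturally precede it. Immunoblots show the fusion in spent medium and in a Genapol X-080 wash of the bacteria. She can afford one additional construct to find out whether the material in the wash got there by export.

Question 1. Why might changing the tyrosine of the secretion motif give her a misleading control?

Reaching the medium and becoming extractable do not always have the same requirements. A motif mutant can fail to be released and still give about as much signal in the wash as the original protein. If she called that signal background, she would discard nearly everything she had measured. Changing both conserved motif residues has not been shown to solve this.

Question 2. What should she build, and what should she measure?

She should remove both esx genes from the plasmid, because losing the pair can eliminate both signals while the substrate is still made. The promoter must stay, along with the carrier's ribosome-binding site, coding region, motif and tag.

She should then grow both strains and blot four samples from each: whole cells, spent medium, detergent wash and washed pellet. A cytosolic protein reports lysis, and an endogenous surface protein shows whether extraction and general export still work. Splitting lysates into soluble and insoluble material cannot replace this, since that distribution may stay the same when export stops.

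Question 3. When can she trust the result?

The control passes when the fusion is missing from both medium and wash, yet plentiful enough in cells for those empty lanes to mean something. She should not demand extra protein inside the cells, because blocked substrates often fail to build up.

If the wash stays positive, chromosomal esx copies may be compensating, export may not need the pair, or extraction may be nonspecific. Her next test would be a mutant of the responsible secretion system.

The evidence for the deletion is qualitative and limited to one substrate, so she must validate it in her organism. Before claiming display, she should also immunostain intact bacteria, since extractable protein is not necessarily accessible to antibodies.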